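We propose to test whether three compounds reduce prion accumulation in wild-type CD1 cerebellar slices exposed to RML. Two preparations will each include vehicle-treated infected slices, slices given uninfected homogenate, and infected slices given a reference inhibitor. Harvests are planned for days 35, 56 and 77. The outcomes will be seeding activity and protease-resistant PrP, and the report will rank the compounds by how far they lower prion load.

The analysis will use the planned harvests. Much longer culture is needed when the question is whether a treatment preserves neurons, because Rbfox3 and Syn1 staining in this system falls detectably only around day 140. Both of our outcomes measure the prions themselves. These multiply about tenfold every 12 days and plateau near day 77, so eleven weeks covers the period of interest.

At each harvest, we will express seeding activity as log10 SD50 per unit of total protein and subtract the vehicle mean for the same preparation. A difference of −1 corresponds to a tenfold reduction. Protease-resistant PrP will be compared at day 77 using equal protein input. Uninfected slices will define assay background, and the reference inhibitor will check that a reduction can be detected. We will show each preparation separately alongside the combined estimate and its confidence interval.

Conclusions will be stated in terms of prion load. We will end the cultures on day 77 and rank the compounds by their reduction in seeding activity at that harvest.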